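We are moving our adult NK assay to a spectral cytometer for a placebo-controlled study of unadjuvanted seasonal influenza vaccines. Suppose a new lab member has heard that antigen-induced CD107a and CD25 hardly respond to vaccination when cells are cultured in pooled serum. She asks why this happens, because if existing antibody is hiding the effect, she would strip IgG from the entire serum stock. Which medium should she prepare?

Serum IgG supports both markers even before vaccination. It might explain their flatness, but that is unproven, and depletion has not been shown to uncover a vaccine effect.

1. Deplete only a control aliquot, and pilot both assays below with it, because labs obtain different results.
2. Assess cells by IFN-γ in fixed serum, split by cytomegalovirus status, because mainly seronegative donors show increases.
3. Assess antibodies by CD107a using pre- and post-vaccination plasma on identical cells. Separate vaccine types, because their effects differ.
4. Prepare the main study's medium with intact serum.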